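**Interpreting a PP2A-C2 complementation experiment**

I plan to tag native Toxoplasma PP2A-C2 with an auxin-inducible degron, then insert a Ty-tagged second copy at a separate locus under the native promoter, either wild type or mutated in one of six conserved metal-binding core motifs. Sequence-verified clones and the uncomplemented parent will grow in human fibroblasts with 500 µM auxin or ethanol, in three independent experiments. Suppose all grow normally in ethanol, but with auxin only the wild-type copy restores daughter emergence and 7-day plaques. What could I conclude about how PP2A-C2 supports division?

I first wonder whether auxin or the degron could explain the defect. Wild-type rescue under the same auxin exposure makes that very unlikely and ties the phenotype to loss of PP2A-C2. Normal growth in ethanol also argues against strongly dominant effects of the mutants.

The harder step is going from failed rescue to a need for catalysis. That logic works best for self-contained enzymes that fold and find their partners whether or not the active site works. Is PP2A like that? Not reliably. Its metals help stabilise the catalytic subunit, and active-site integrity is coupled to maturation, C-terminal methylation and holoenzyme assembly. A mutant could therefore be degraded, mislocalised or left without its regulatory partner. Six failures make an isolated folding accident unlikely, but all six disturb the same metal centre and could share an assembly defect. Neither sequencing nor growth in ethanol tests this, since the native copy supports that growth.

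So I would conclude that PP2A-C2 is needed for daughter emergence and sustained lytic growth, and that each mutated motif is needed for its function. Dephosphorylation is the likeliest mechanism, but these results alone do not separate it from a structural role or identify a substrate. I would use the Ty tag to compare abundance, localisation and partner binding with wild type under auxin, and assay the immunoprecipitates for phosphatase activity. A stable, correctly located, assembled but inactive mutant that fails to rescue would justify the catalytic claim.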